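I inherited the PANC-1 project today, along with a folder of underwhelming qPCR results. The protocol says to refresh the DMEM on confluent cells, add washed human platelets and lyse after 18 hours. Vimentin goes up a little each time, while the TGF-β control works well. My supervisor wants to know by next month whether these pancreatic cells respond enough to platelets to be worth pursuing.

Raising the platelet dose is the obvious move, but they would still enter 1.8 mM calcium and probably activate before touching cells. I'll first try EGTA, pipetted right before the platelets, at 0, 1, 1.5, 2, 2.5 and 3.5 mM. Roughly matching calcium with 2 mM may help, whereas exceeding 3 mM could practically erase induction. That window is poorly established, so I'll run buffer and TGF-β wells throughout. I want the highest platelet-driven vimentin with both controls and adhesion undisturbed. Then I can judge the line.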